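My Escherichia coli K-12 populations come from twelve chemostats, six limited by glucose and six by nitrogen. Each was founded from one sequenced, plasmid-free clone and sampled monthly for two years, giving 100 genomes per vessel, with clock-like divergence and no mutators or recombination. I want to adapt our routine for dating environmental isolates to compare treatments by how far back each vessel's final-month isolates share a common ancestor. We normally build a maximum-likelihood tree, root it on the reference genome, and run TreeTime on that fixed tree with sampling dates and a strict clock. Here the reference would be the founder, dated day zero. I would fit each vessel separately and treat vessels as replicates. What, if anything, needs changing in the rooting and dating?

For this to work, I need the root to be the real ancestor, its date to be right, mutations to track time, and each vessel to have its own history.

The root looks the most like something inherited from routine. With environmental isolates, a reference is just another strain, and rooting on it can misdirect branches and distort dates. Here, though, each vessel began from that sequenced clone, so every isolate descends from it and day zero is a known date. The usual objection doesn't apply.

Could the founder's position as a tip cause trouble? It carries the ancestral sequence, so it should sit on an essentially zero-length branch and hold the root close to day zero. Variants arising while the inoculum grew could predate that by a few days, which is negligible over two years. If one lineage later swept, the final isolates' common ancestor will simply be an internal node well after the root, and that node is the one I want. TreeTime can reroot by default, so the fixed tree does need to include a fixed root.

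Next is the strict clock. Selection could make substitution uneven, but divergence is clock-like and there are no mutators. Without recombination or plasmids, one tree can describe each vessel. Glucose and nitrogen limitation might give different rates, but separate fits allow for that. Parallel adaptive mutations could pull together lineages from different vessels in a pooled tree, which I am not building. Within a vessel, an occasional repeat could misplace a branch, but linked mutations and monthly samples should limit the damage.

That leaves precision. A hundred genomes over two years averages about four per month, so the final isolates may miss a rare, deep lineage. The quantity I want is the ancestry of those sampled isolates, however, and both treatments follow the same sampling scheme. Few mutations per branch may also make individual dates coarse. That noise will show up in the spread among the six vessels per treatment, which are the right replicates.

Nothing here calls for a different method. I would root on the founder at day zero, keep that root in TreeTime with --keep-root, fit each vessel under a strict clock, and compare the ages of the final-month common ancestors as planned.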